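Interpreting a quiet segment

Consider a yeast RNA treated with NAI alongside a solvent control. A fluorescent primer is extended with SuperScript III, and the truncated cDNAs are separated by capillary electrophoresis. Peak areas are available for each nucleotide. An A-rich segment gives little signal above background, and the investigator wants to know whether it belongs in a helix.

The meaning of a low signal depends on how adducts were detected. When NAI adducts are read as mutations by TGIRT-III, adenine can respond least of the four bases, so unpaired A-rich segments may appear structured. That observation has a narrow basis and should not be carried over to other readouts.

Here the peaks measure cDNAs that ended at an adduct. Nothing depends on converting adducts into mutations, and adenine responds strongly to NAI in assays that count stops. The standard analysis therefore applies.

Align the traces to a sequencing ladder, correct for signal decay, and subtract the scaled solvent control. Exclude positions with strong background stops. Normalize all four bases together, and supply the reactivities to the folding program with adenines included.

If the segment is reproducibly quiet in a readable part of the trace, treat it as constrained and probably paired. As in any SHAPE experiment, tertiary contacts can also lower reactivity, so look for a plausible partner strand before drawing the helix.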